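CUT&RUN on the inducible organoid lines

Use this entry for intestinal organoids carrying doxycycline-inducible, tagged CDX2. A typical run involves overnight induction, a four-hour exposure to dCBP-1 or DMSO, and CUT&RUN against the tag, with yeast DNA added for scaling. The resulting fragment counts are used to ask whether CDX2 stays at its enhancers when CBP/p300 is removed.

1. **Quantify nuclear CDX2 by immunoblot after a full rehearsal of both treatments.** Brief CBP/p300 degradation can increase transgene expression, and extra protein can keep fragment counts steady despite poorer binding. Evidence for the increase is sparse, so check every line.
2. **If levels differ, set doxycycline separately for each arm.** Try a dilution series under dCBP-1 and take the dose matching DMSO. This step matters most, because yeast DNA corrects only for sample handling, and dividing counts by abundance fails when binding saturates.
3. **Reserve cells from the actual run.** Blot for the tag, CBP and p300, since induction and depletion vary between batches.
4. **Score enhancers by their p300 level before induction.** Compare signal within the high and low groups, because total peak numbers can rise when targeting fails.
5. **Confirm with an inhibitor or interaction mutant.** Check abundance afresh, since mutant lines may need very different doses.
6. **Limit the claim.** Steady signal indicates independence only with matched protein and verified depletion, and only for the hours tested.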